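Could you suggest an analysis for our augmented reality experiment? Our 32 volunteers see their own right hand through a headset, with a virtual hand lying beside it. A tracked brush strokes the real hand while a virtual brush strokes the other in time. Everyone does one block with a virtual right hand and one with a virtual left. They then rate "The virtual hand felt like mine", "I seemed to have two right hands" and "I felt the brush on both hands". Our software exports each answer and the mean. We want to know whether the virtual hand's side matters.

Work from the individual answers, and test side on ownership alone. With their own hand in view, people can feel the brush on both hands about as strongly with a wrong-sided hand, even as ownership falls. The exported mean mixes that steady rating into the changing ones and can hide the effect.

1. Make "felt like mine" primary. Report "two right hands" separately, since people could reject it for a left hand on wording alone.
2. For each volunteer, calculate D as ownership with the virtual right hand minus ownership with the left.
3. Compute t = mean(D)/(SD(D)/√32), with 31 degrees of freedom.
4. Calculate the same difference for touch, T, as a secondary outcome. To claim that side affects ownership more than touch, test D − T against zero.

Strong touch ratings in the left-hand block would show neither ownership nor a failed control. The evidence that touch persists is thin and comes from rubber hands, so plot T with its confidence interval to see how it behaves in your headset.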